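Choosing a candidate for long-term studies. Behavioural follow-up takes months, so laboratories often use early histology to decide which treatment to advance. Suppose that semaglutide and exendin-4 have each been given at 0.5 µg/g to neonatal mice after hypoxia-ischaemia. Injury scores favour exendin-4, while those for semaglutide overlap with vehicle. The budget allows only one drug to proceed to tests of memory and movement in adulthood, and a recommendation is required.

Ranking these scores could discard an effective drug. At this dose, semaglutide, unlike exendin-4, can cause prolonged hypoglycaemia and deaths in injured pups, probably concealing protection. Before choosing, count deaths and measure glucose in injured animals before dosing and at 30 minutes, 2 hours and 24 hours. If it falls, retest a single 0.25 µg/g dose with oral glucose, starting at 2 mg/g, and confirm correction. Because the evidence is thin, run both doses and vehicle with and without supplementation. Rank the drugs only once each has a tolerated regimen.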